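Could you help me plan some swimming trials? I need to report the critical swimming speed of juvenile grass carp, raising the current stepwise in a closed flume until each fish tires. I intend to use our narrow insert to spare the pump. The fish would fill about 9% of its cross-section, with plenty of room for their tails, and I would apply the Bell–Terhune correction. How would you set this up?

That setup would make your carp look slower than they are. Their critical speed is nearly a quarter lower at 9% blockage than at 2%, despite ample tail room, and Bell–Terhune restores only about a fifth of the difference.

Estimate body cross-section as π × depth × width / 4, and divide by 0.02 for your section area. Straighten the flow. If your pump cannot support that routinely, try under 5%, an unproven margin, and adopt it only after a randomized comparison with 2% excludes any important gap. Otherwise, swim them at 2%.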